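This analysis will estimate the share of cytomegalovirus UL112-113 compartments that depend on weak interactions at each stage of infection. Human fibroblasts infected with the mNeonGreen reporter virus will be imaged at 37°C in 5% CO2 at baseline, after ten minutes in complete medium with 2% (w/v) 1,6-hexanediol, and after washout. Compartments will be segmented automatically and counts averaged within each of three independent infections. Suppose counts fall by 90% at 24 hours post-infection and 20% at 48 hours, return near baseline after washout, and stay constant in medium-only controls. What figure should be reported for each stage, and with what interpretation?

Hexanediol disrupts weak, mainly hydrophobic interactions, so the fractional fall in count from baseline estimates the share of compartments that need those interactions to remain intact. Constant counts in medium-only controls show that handling, photobleaching and elapsed time do not account for the loss.

Hexanediol can also injure cells, but for injury to explain this result, it would have to remove most compartments within ten minutes, reverse on washout and largely spare cells a day further into infection. The exposure is brief and the concentration modest, and dying cells would not be expected to rebuild their compartments to near baseline. Persistence of most compartments under identical treatment at 48 hours also argues against general nuclear damage. Toxicity is therefore an unlikely explanation, and the figures need no adjustment for it.

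The percentage lost will be calculated separately for each infection and presented as the mean and spread of the three values. Compartments that remain will be classed as resistant, meaning that hexanediol-sensitive contacts are not all that holds them together under this treatment.

The reported share will be about 90% at 24 hours and about 20% at 48 hours, defined as compartments reversibly dissolved by 2% hexanediol in ten minutes. Most early compartments thus depend on weak interactions, consistent with liquid-like condensates, whereas about 80% of late compartments are resistant, consistent with additional stabilisation as infection proceeds.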